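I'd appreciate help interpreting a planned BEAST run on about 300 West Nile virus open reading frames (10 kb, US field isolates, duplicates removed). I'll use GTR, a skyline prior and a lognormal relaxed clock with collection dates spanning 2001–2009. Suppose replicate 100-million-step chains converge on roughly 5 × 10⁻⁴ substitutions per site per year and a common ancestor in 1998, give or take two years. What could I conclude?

The sampling window is only eight years, so the first thing to weigh is whether the virus changes enough in that time for collection dates to calibrate the clock. At 5 × 10⁻⁴ substitutions per site per year, a 10 kb reading frame gains about five substitutions annually. A 2009 isolate should therefore lie roughly 40 substitutions farther from the root than a 2001 isolate, against chance scatter of about seven along a single lineage. Even a rate half as fast would leave a clear trend. With 300 sequences across those years, there is ample temporal signal, and the root lies only about three years before your earliest samples.

You could conclude that these US viruses evolved at an average of about 5 × 10⁻⁴ substitutions per site per year, an ordinary rate for a mosquito-borne flavivirus, and that they descend from a common ancestor that existed around 1996–2000. Agreement between replicate chains indicates that these estimates are reproducible under your model.

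That date fits the first recognized US outbreak, in New York in 1999, and supports expansion of the sampled lineages from one introduction, or a closely related founding group, at about that time. It dates their shared ancestor, and because the interval includes 1999, it does not establish earlier undetected circulation in the US. Report the rate and root date with their 95% highest posterior density intervals.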